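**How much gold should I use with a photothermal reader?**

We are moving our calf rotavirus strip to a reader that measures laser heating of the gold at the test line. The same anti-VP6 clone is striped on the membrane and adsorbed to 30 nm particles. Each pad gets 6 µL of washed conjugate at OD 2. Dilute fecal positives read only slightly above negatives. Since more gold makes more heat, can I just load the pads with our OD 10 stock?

**Best answer**

More gold on the pad helps only if more ends up specifically bound at the line. Your conjugate and membrane want the same epitope, and the conjugate has a head start. Too much can apparently mask the antigen, which then passes uncaptured. This can happen through more particles or more antibody on each, even with washed conjugate and many copies of VP6. No reader can recover that lost capture.

Optimize the two quantities jointly:

1. Add graded antibody amounts to OD 1 gold, then challenge with salt. Call the lowest amount that preserves an A540/A620 of roughly 3 your baseline.
2. Conjugate at 0.5, 1, 1.5 and 2 times baseline, adding levels if needed to get above and below your present coating. Block, wash and check the spectra for clumping.
3. Make pads from each conjugate at OD 0.5, 1, 2, 4, 6 and 8, all with 6 µL. Nominal micrograms of antibody per pad equal loading (µg/mL at OD 1) × OD × 0.006 mL.
4. Run at least duplicate positives and negatives for every combination, including a weak positive in fecal extract. Map thermal signal and background, since nonspecifically stuck gold heats up too.
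5. Pick the stable combination with the highest signal and clean negatives. If it is at the end of either range, test further out.
6. Try a denser capture line or a different buffer if you still need more.

Don't skip either end of step 3. Certain assays do best near OD 0.5, and others keep improving to a background ceiling around OD 4–6. Labs see different trends and the masking explanation has only narrow support, so check yours.

If a fixed sample reads lower with more detector, suspect masking. If diluting the sample raises its reading, suspect antigen excess or fecal interference. Finish by comparing old and new detection limits with replicate dilution series.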